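A slide lies in alkaline peroxide for half an hour to bleach its background glow. One might do this before adding RNA probes, to protect them, but staining then suffers, probably because the RNA degrades. Probes already bound and amplified tolerate the bath well enough for counting.

The detergent Empigen is likewise expected to strip indirectly attached proteins from RNA. Yet the exon junction complex locks around the strand, so even its indirectly bound subunits stay on. In both cases, something already in place endures more than expected.

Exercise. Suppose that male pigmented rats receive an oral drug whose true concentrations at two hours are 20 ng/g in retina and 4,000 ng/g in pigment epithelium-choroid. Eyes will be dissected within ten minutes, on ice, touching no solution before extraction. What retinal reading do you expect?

Solution. This plan also shields its signal from a treatment that it might tolerate. The drug stands where the probes and complex stood, and fixative replaces bleach or detergent. As with early bleaching, the precaution brings its own error, since unfixed retina tends to retain pigment. Expect a high reading: 1% contamination gives 0.99 × 20 + 0.01 × 4,000, or about 60 ng/g.

Brief fixation reduces this carry-over while leaving pigmented eyes with around 70–140% of fresh drug values, and albinos with half to two-thirds. Unlike the RNA clamp, this retention has no known mechanism, and the evidence is sparse. Sample the fluids in situ, fix in 10% formalin for 90 minutes, and then lift the retina. Verify recovery against fresh fellow eyes, using unseparated posterior tissue from both.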